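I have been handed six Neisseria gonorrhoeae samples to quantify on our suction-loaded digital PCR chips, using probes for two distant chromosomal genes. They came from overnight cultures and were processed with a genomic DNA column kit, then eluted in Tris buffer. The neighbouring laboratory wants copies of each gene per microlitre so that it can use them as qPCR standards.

Does loading order matter here? It does when I count intact gonococci, because PCR reagents can burst them before partitioning, so cells must enter the wells ahead of the mix. These tubes contain column-purified DNA, however, and there are no cells left to burst.

I will premix diluted sample with master mix, load, seal and cycle as usual. For each gene, copies per well equals −ln(q), where q is its negative fraction. Dividing by well volume and multiplying by the total dilution, including dilution into the reaction, gives the requested concentration.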